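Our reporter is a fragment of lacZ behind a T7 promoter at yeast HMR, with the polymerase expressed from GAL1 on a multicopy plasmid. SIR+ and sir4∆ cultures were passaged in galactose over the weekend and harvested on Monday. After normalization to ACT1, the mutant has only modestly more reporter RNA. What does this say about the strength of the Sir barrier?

Calling the barrier weak could understate its initial strength by tens of times or more. Write the normalized SIR+ signal as b + e(t), where b is its early level and e(t) is escape that builds during polymerase exposure. With mutant signal M, measured repression is M/[b + e(t)]. After a weekend, escape can dominate that denominator.

Recovering M/b requires harvesting before escape builds. Restart from galactose-free stocks in raffinose, add galactose to 2%, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Report the two-hour ratio as such, after confirming that M is high and SIR+ is near baseline.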